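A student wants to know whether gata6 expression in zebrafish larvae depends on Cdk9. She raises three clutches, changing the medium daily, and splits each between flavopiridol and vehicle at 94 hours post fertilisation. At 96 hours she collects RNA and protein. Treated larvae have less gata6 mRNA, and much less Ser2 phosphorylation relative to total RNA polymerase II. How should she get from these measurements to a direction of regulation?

Start with what sets the amount of a transcript. If it is made at rate s and decays with rate constant k, its level m follows dm/dt = s − km and settles at s/k. Suppose a drug multiplies synthesis by a factor f and leaves decay alone. After time t, the ratio of treated to control is

R = f + (1 − f)e^(−kt).

Thus R is below one exactly when f is below one, provided f stays roughly constant.

That condition can fail in long exposures. Over days in flavopiridol, larvae can regain Ser2 phosphorylation despite daily dosing. With other CDK inhibitors, transcripts in cancer cells can rebound within a day even while phosphorylation remains low. A late R then mixes inhibition with adaptation, and one needs RNA and protein from the first few hours as well.

Here t is two hours. Although the larvae are four days old, their harvest is already the early sample, and the blot shows inhibition at that moment. The ordinary comparison applies, with no longer series needed.

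1. For each clutch, divide phospho-Ser2 by total polymerase II, then divide treated by vehicle to record the depth of inhibition.
2. Calculate ΔCt = Ct(gata6) − Ct(reference), using a long-lived reference RNA that holds steady under treatment.
3. Subtract the vehicle ΔCt from the treated ΔCt within each clutch to get ΔΔCt.
4. Average these values and find their confidence interval. Convert with R = 2^(−ΔΔCt), assuming both primer pairs amplify with close to full efficiency.
5. Read R below one as reduced expression during inhibition.

Her result is consistent with Cdk9 supporting gata6 expression. Because some older mRNA remains, R can understate the fall in synthesis. Flavopiridol also inhibits other kinases, so attributing the effect specifically to Cdk9 calls for a genetic perturbation with confirmed loss of protein.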